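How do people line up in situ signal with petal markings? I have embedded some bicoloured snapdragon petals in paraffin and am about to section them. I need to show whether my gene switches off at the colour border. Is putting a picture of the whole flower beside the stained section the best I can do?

Try photographing each mounted section in brightfield with the paraffin still on. Snapdragon's magenta and yellow pigments can come through embedding, but wash away during dewaxing and the in situ procedure. Make sure your pictures are clear, hybridize, then shoot the same fields and superimpose them using veins and cell shapes. That puts both borders on one section, whereas a whole-flower picture leaves you guessing where a shrunken slice belongs. Support for this is observational, so try one section first and keep the flower picture in case the colour is absent or blurred.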